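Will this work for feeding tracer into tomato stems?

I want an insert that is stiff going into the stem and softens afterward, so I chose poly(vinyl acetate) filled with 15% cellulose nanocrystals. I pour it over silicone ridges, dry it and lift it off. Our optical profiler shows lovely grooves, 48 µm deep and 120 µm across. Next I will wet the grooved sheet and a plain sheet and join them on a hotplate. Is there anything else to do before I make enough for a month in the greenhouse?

Yes. Add a hot press before you lift the film off, and order narrower ridges.

Your profiler sees the groove at its best. After wetting and warm bonding, an unpressed 48 µm groove is likely to end up around 12–24 µm deep. Pressing on the mold makes the film stiffer and better able to hold its shape, possibly by densifying it. Stamping a flat sheet is no shortcut, because an hour at 90 °C transfers hardly any of the pattern.

1. Use ridges about 50 µm wide. Once wet, this material has a modulus of only about 5 MPa, and adhesion can pin a broad roof to the floor even in pressed devices.
2. Cast the dimethylformamide dispersion on the ridged PDMS, cast a cover on a flat slab, and vacuum-dry both for a week at 60 °C.
3. With each film still on its support, press it between PTFE sheets for one hour at 90 °C. This is the essential step. There is no agreed pressure, so work upward until scraps survive bonding. A slight loss of initial depth is normal.
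4. Cool and release the films. If one is brittle, loosen it with drops of water, then give it 30 minutes under vacuum at 60 °C.
5. Leave both layers in deionized water at 20 °C overnight, line them up, and join them at 50 °C for 15 minutes.
6. Cut through a few finished inserts and measure the opening. Use this height for any flow estimate.
7. Blow air through every insert underwater, keeping only those that bubble from the outlets alone.

The 50 µm guideline rests on limited experience in animal tissue, and it shifts with depth, cover thickness and wet stiffness. Leave a few inserts in spare stems for the full month, then check their flow and section them before committing your plants.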